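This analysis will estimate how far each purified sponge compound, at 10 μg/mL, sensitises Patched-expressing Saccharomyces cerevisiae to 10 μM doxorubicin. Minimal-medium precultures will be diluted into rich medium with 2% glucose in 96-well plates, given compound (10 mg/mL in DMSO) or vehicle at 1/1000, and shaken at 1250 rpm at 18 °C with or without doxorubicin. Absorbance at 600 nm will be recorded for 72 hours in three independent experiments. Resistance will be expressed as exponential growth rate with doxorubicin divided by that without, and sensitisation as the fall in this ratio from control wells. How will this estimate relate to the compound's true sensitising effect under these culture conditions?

The fall in the resistance ratio will be read as a fair estimate of each compound's sensitising effect at these doses and under these culture conditions, subject to ordinary experimental scatter.

Each ratio compares growth with and without doxorubicin at the same compound concentration. A compound that merely slows growth by the same proportion in both will leave the ratio unchanged, whereas one that strengthens doxorubicin's effect will lower it. Using exponential rates also makes the comparison insensitive to small differences in inoculum or lag, and blank subtraction removes any constant absorbance from the drugs.

DMSO can affect yeast growth and membrane permeability, but this generally takes concentrations of roughly 1% or more. The 1/1000 dilution gives only 0.1%, and the vehicle controls receive the same amount, both with and without doxorubicin. The solvent is therefore too dilute to matter and is shared by all four conditions, so no correction is needed.

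Ratios will be calculated within each experiment, and the control-minus-compound difference will be reported as a mean with its spread across the three experiments. For example, a control ratio of 0.8 falling to 0.4 would give a sensitisation of 0.4, meaning that the compound halves the relative growth rate the cells can sustain in doxorubicin. A difference near zero will mean no detectable sensitisation at 10 μg/mL.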